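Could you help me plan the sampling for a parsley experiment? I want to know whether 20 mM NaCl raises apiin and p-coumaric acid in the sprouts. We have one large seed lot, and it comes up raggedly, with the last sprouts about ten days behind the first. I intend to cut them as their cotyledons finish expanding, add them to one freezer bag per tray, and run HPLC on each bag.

Run a small pilot before you commit to one bag per tray. In melon, sprouts from one lot that reach the same stage a week apart differ severalfold in phenolic acids, generally more than mild salt changes them. They can also respond differently to salt. And because salt can increase the late share, a mixed sample can shift without either group changing chemically. This is established for seed saved from two melon hybrids at 0–50 mM NaCl, so you need to find out whether your parsley does likewise.

1. Sow four trays without salt and four at 20 mM, using your intended seed lot and growing conditions.
2. Take an early and a late pick from each, always at full cotyledon expansion. Let the parsley's development set the dates.
3. Give each pick its own bag, and record its tray, day, count and weight.
4. Measure apiin and p-coumaric acid individually per unit dry mass. A phenolic total can conceal large differences in opposite directions.
5. Decide how large a difference would alter your conclusion. Then compare early with late concentrations, and the early salt response with the late one, including their uncertainty.

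If concentrations and responses both agree within that margin, use your single bags for this lot at 20 mM. If either differs enough to matter, keep the picks apart. Do the same if the peaks are too small or noisy to judge. A difference would show that mixing is a problem, though it would not tell you why the groups differ.

Keeping them apart doubles your assays, and its advantage over pooling has yet to be measured directly. Budget for it now anyway. Unless the pilot clears pooling, analyze the main experiment with salt, cohort and their interaction, account for shared trays, and report each cohort's salt response, share and harvest day.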